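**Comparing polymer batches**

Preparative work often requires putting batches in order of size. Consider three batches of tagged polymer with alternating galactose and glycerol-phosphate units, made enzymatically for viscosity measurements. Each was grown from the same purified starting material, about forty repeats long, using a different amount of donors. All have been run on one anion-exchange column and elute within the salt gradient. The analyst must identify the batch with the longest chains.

The starting chains are already about forty repeats long, which places them in the range where retention follows length. With short acceptors, the earlier shift from galactose can cancel the later shift from glycerol-phosphate, concealing several repeats and making a high-percentage gel necessary. These batches are well beyond that stage, so read the chromatograms normally. Overlay the tag signals from identical gradients, using the starting polymer as the reference, and compare the centers of the distributions. The batch that elutes latest has the longest typical chains. Absolute lengths require size standards.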